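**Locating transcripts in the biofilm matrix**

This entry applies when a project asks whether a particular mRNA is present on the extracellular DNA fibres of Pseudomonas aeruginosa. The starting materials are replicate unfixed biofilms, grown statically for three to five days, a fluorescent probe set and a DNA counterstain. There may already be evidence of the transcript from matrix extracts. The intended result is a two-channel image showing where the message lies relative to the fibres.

1. Before hybridisation, incubate replicates with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I in magnesium- and calcium-containing buffer (30 minutes, 37°C). Intact fibres hide their RNA from probes, causing false negatives.
2. Rinse, hybridise overnight and counterstain, so that signal and structure can be judged together.
3. Select the mildest treatment that clearly labels continuous fibres, usually 0.05–0.1 mg/mL. Stronger digestion breaks up the matrix.
4. Digest controls and comparison samples identically, because brightness depends on exposure of the RNA.
5. Retitrate each enzyme lot, because activity varies.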